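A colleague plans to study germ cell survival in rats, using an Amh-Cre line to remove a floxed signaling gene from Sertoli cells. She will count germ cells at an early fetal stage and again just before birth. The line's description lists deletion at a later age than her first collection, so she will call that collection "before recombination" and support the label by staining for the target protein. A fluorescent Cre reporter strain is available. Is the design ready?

A cell can still contain a protein after Cre has acted in it. The known example is the mouse *Plekha5* AMH-Cre line on a mixed C57BL/6–129 background. There, ROSA26-YFP marks essentially every Sertoli cell by embryonic day 12.5, sooner than expected, while the protein from floxed *Nr5a1* remains that day and is undetectable the next. Labs differ in their results, and these dates are not established for her rats, so she needs to check her own animals.

She should stain for the reporter at her first collection stage and a later one, in testes carrying Cre, reporter and wild-type target alleles, and compare the fractions of Sertoli cells labeled. Even partial early labeling rules out "before recombination." If that stage is labeled and she needs the onset, she can try younger fetuses, looking for a negative stage.

To date protein loss, she should co-stain for target and reporter in mutants beside Cre-positive controls with wild-type alleles. I would approve the germ cell counts and let the reporter decide what the first collection is called.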